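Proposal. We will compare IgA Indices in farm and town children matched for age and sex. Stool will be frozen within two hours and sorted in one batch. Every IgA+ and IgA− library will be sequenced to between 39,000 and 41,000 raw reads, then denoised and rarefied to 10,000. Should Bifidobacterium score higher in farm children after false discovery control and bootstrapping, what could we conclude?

Review. The comparison rests on a derived score, and such scores can single out a group merely because it differs in some other input. For the IgA Index, one candidate is unequal raw depth between a sample's two fractions. This can leave a mark even after rarefaction, possibly because shallow libraries lose rare variants during denoising.

To imitate a farm effect, however, there must be an imbalance, and it must differ between the groups. Here the members of every pair will lie within about 5% of each other before any processing, so a depth covariate would have practically nothing to correct.

The result would support greater enrichment of Bifidobacterium in the IgA-coated fraction of farm children, without showing which aspect of farm life is responsible. Run the analysis without a depth covariate, but confirm the difference with log2(IgA+ share / IgA− share) and a half-read pseudocount before drawing that conclusion, because the index also depends on a taxon's abundance.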